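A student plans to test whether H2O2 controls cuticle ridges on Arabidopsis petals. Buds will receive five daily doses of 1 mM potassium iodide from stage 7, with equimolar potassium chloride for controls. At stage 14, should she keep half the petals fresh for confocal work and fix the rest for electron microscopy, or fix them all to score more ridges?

Osmotic stress is the obvious worry, but the controls receive equal salt. What remains is that one intervention stands for one molecule, although connected molecules may respond and have their effects miscredited. Thus DL-AP5, used to block glutamate receptors, also stimulates an acid-sensing channel, possibly hiding the protection it gives neurons.

Here, any ridge defect caused by superoxide would be blamed on missing H2O2, exaggerating its importance.

Repeated iodide can lower H2O2 yet raise the superoxide signal in mature petals. The effect is unexplained and reports are mixed, so she should keep half fresh to check. These are divided between 40 µM dihydroethidium for superoxide and 10 µM CM-H2DCFDA for H2O2, for 30 minutes each. She should set the dihydroethidium gain on treated petals, expecting them to be brighter. If they are, both oxidants remain candidate causes of any ridge defect.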